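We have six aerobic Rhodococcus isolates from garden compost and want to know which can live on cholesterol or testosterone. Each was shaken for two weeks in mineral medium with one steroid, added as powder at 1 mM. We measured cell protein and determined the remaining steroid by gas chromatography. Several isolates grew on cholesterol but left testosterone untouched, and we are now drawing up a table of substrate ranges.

Before entering any negative, test that isolate and steroid without carrier, with 0.5–1.5% methyl-β-cyclodextrin and with 0.05–0.5% tyloxapol, at levels tolerated on a known substrate.

This follows from how a protein reading arises. Growth requires both suitable enzymes and steroid presented in a usable way. A positive establishes both, whereas a negative cannot tell you which failed.

Could growth on cholesterol vouch for delivery of the more soluble testosterone? It cannot, because carrier needs belong to the particular pair and do not follow solubility. Nor can one carrier stand in for the other, since a pair may respond to only one. The mechanism is unsettled, so you have to try all three conditions.

Protein can also come from inoculum or carrier, and steroid can disappear without cells. Each condition therefore needs an inoculated steroid-free control and an uninoculated steroid control. Extract whole cultures and calculate:

Net growth = protein with steroid − protein without steroid.

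Fraction removed = 1 − (steroid in culture ÷ steroid in uninoculated control).

Reproducible growth with removal in any one condition establishes sole-carbon use.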